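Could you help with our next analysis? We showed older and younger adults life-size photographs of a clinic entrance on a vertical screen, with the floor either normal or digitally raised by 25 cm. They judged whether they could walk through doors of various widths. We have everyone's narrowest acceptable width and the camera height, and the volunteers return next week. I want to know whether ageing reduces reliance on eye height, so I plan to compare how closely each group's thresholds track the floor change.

Use the return visit to measure the eye height each person experiences. Perceived eye level can lie far from the vanishing point and follow a raised floor upward, cancelling perhaps a quarter to half of the rise. If that differs with age, equal reliance on eye height could look unequal.

1. Restore the original posture and viewing geometry, repeat the passability trials, then show both scenes with a 90 cm door.
2. Have everyone set a thin horizontal line to their perceived eye level eight times per scene, half starting from the top and half from the bottom. Randomize scenes and include a blank screen to detect general bias.
3. Measure h from that scene's door base to the mean setting. Calculate H = hD/d, where D is simulated door distance and d is screen distance.
4. Divide each person's proportional change in threshold A by their proportional change in H. One means full scaling. Compare age groups with confidence intervals.

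Repeat using G, camera height minus floor rise, and report both A/H and A/G. Evidence for subjective scaling is thin, so check whether A/H stays constant within people.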